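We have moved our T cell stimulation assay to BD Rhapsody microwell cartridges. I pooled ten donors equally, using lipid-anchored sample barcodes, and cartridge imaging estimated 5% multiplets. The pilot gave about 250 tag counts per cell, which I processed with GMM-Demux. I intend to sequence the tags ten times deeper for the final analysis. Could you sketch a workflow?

Hold that order until you have checked the pilot. Greater depth can push GMM-Demux, like HTODemux, past its best performance and turn valid singlets into doublet calls. That has little direct support in microwells, so verify it on your cartridge.

Start from your imaging estimate, since 10x loading rules do not apply. Multiply 5% by the chance that two cells come from different donors, 1 − 10 × 0.1². Your benchmark is 4.5%.

Next, make demux_tags (in CellBouncer) or deMULTIplex2 your main caller. You already exceed the usual requirement of about 100 counts, so buy reads only if the tags separate poorly from background.

Run it beside GMM-Demux on one barcode set, using the complete pilot and three subsamples each at 0.1%, 5%, 20% and 50%. Watch for doublets growing beyond 4.5%, and ask whether several genotype demultiplexers agree that those wells hold one donor. A stable pilot does not guarantee stable deeper data, so repeat after any top-up.

Finally, inspect your replacement for scarce doublets or abundant unassigned cells. The former can occur with hashSolo or loosened hashedDrops, and the latter with default hashedDrops.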